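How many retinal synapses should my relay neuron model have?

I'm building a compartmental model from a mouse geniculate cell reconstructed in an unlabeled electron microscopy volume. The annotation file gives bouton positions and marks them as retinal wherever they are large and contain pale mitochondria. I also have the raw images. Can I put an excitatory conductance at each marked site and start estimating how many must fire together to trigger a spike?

First inspect each marked bouton's full surface for incoming synapses. One that both receives and makes synapses is an F2 bouton, an inhibitory interneuron's dendritic terminal. These can share retinal boutons' size and pale mitochondria, so your model might place excitation where inhibition belongs. Next, trace the remainder, excluding any that stem from dendrites with presynaptic sites. Assign retinal conductances to those on axons with consistently pale mitochondria, and simulate with and without unresolved sites. Unchecked marks are merely putative. Reports of this confusion differ, so test it by scoring your volume's confirmed interneuron terminals blind.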